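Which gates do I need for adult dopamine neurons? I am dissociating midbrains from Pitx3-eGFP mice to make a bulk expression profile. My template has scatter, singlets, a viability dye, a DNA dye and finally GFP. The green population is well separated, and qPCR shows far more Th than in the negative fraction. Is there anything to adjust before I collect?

Add a Dat-Cre-driven red reporter, collect only double-positive cells, and validate their composition against sections.

GFP also marks mostly medial neurons with little Dat (Slc6a3), and about half of those lack dopamine machinery. Being healthy, they pass all your gates. Isolation can also raise Dat-low cells from around a tenth of the labelled population to a majority. Your qPCR would look good regardless, since the negative fraction has so little Th.

That enrichment is not well established across preparations, so check yours. Score GFP, TH and Slc6a3 in individual sorted cells and in age-matched sections that include the midline. With a group's sorted fraction s and tissue fraction t, its relative recovery is [s/(1−s)]/[t/(1−t)]. Values above one mean enrichment.

If the cross is unavailable, index-sort and sequence single cells, then sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3. Either route leaves out Th-positive, Dat-low neurons, which you should report. Anything pooled on green alone should be called Pitx3-expressing neurons.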